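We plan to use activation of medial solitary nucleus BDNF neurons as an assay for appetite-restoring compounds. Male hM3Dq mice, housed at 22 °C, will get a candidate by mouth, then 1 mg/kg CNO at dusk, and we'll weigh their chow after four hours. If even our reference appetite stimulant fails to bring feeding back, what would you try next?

Before changing compounds, I'd look at the intensity of the challenge you're asking them to reverse. A rescue assay assumes that the deficit lies in the process the treatment acts on. A severe challenge can add a broad shutdown, which a remedy aimed at one process may be unable to lift.

Your challenge is the CNO, and your mice may be leaving their food partly because they are cool and metabolically suppressed. A useful appetite drug could then look inactive, and you would discard it. Chow weights alone can't distinguish that from a true failure.

Although 1 mg/kg is commonplace, in these neurons it can produce a torpor-like state, probably because it excites them so strongly. Roughly 0.03 mg/kg still reduces eating, with no detectable cooling or loss of expenditure. Recalibrate in calorimetry cages, using vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Measure temperature just before dosing and again at 2 and 24 hours, and look for brief dips in hourly expenditure. Choose the lowest dose that reliably cuts intake while sparing both, and repeat the reference stimulant there. If general suppression was the obstacle, feeding should now recover at least partly. That isn't guaranteed, but this is the dose at which to judge your candidates' effects on appetite.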